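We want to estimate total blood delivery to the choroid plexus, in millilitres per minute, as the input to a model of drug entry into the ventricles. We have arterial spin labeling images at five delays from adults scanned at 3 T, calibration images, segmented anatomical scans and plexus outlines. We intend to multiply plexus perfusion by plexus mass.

Any perfusion error passes proportionally into delivery, so start with what a voxel contains. Labeled water reaches gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF), where a T1 near 4.3 s preserves it. Signals add by volume fraction p:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF.

If the pure signals m are constant across 5×5 voxels, stacking their fractions gives a 25×3 matrix P, and least squares gives m = (PᵀP)⁻¹PᵀΔM.

The customary two-column model forces mCSF to zero. Its signal then lands mostly in mGM, inflating the fluid-surrounded plexus by roughly 30%.

Therefore, fit and subtract the arterial component, confirm that the plexus is segmented as GM, and solve with all three columns at each delay over the plexus and adjacent CSF. Fit the Buxton model to mGM, then multiply perfusion per gram by mass.

Arteries crossing CSF also contribute to mCSF, even after subtraction, so it cannot supply your drug model with an exchange rate. Better accuracy is established only in simplified simulations, so recompute delivery without CSF to see how much the choice matters.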